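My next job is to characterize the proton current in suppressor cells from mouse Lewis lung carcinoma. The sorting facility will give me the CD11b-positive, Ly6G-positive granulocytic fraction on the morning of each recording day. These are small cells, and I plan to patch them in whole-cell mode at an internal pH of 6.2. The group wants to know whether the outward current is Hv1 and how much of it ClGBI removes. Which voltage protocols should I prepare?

Is there any reason to depart from steps and tails? The difficulty I associate with this tumor concerns its monocytic suppressor cells. Their currents are often under 100 pA and seem too small for dependable tails, so identification rests on leak-corrected ramps, pH-dependent gating and block.

But I am getting the granulocytic fraction. Although these cells are smaller, they have roughly three times the current density at external pH 7.4. They give measurable reversals and withstand repeated long steps. Dropping tails would throw away my evidence about which ion carries the current.

I will record families of two-second steps, then activate the current with a prepulse and step back to a range of voltages to find where the tail reverses. Repeating this at several bath pH values should give about 40 mV per unit. That falls short of the Nernstian 59 mV for reasons that remain unsettled, but it is normal for these cells.

ClGBI at 200 µM goes on last, during repeated steps, because washout can take over 30 sweeps. I am keeping the standard protocol.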